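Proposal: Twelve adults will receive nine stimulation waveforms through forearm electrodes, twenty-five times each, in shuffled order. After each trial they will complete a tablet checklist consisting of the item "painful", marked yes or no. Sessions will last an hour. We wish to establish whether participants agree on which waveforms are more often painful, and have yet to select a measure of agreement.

Review: This compares people through the verbal labels they endorse, which can conceal agreement if they have several ways to express one change. With a long checklist, one person's move to "stinging" and another's move to "sharp" fall in separate columns, and word correlations miss the shared transition.

That requires an alternative word to choose, and this form has a single item. Every recorded change falls in the same column for everyone, so direct correlation is appropriate.

Calculate each participant's proportion of "yes" responses for the nine waveforms, and correlate these profiles for every pair of participants. List separately anyone whose profile is flat, as their correlations are undefined. Report the mean Pearson's r, with a confidence interval from jackknifing participants.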